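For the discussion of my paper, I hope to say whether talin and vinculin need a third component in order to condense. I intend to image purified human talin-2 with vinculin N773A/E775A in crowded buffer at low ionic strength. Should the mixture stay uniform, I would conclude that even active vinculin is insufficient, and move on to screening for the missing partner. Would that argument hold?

It would not. This pair can condense without a third component, provided the vinculin is full length and both head–tail contacts are disrupted. Breaking just one gives no droplets under these conditions. My mutant targets just one, so it will probably stay uniform and send me hunting for a partner that isn't required. I need to add K944Q, R945Q and K1061Q, then compare the two mutants at equal salt, with wild type as a negative control. The screen can wait, and I will base the claim on the five-mutation protein.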